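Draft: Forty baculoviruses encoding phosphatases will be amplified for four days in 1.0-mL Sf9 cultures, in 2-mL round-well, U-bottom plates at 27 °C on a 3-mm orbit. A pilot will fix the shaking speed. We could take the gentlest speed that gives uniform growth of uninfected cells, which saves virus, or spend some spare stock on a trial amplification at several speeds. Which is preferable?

Comments: The cheaper pilot uses a stand-in that is smaller than the real material. Since small bodies sediment more slowly, the minimum agitation found with them can be inadequate for larger ones. Healthy Sf9 may look excellent at 800-1,000 rpm, where swollen, infected Sf9 settle. The first option could thus approve a speed that makes all forty stocks unreliable.

Take the second, and expect to need about 1,200 rpm.

1. Run infected cultures at 1,000, 1,200 and 1,400 rpm. A series that stops at 1,000 may include nothing adequate.
2. After the cells enlarge, look for a deposit as soon as shaking ends.
3. Adopt 1,200 rpm for amplification once you have confirmed no deposit, a dry seal, and viability and titer comparable to an infected flask.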